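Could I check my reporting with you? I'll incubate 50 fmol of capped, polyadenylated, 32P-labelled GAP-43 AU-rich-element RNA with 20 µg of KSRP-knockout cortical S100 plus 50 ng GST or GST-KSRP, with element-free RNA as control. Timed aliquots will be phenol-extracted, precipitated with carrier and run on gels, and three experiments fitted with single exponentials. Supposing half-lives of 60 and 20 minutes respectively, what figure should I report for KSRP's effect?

The half-lives convert to rate constants through k = ln 2 divided by the half-life, giving about 0.012 per minute with GST and 0.035 per minute with GST-KSRP. The ratio is three, provided band intensity tracks the intact RNA remaining in each reaction.

Each aliquot is extracted and precipitated separately, so uneven recovery could affect that. To create your difference from identical decay rates, however, the KSRP samples would have to be recovered at half the efficiency of the GST samples at 30 minutes and a quarter at 60 minutes, in all three experiments. Phenol strips protein from RNA, the 20 µg of extract dwarfs the 50 ng of added protein, and carrier makes precipitation largely independent of how much labelled RNA remains. Handling losses of roughly 10–20% would add scatter, but they would not produce that progressive trend. A labelled recovery standard in the stop solution could tighten the fits, though your conclusion does not depend on it.

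A nuclease carried over with the GST-KSRP preparation could also speed decay. It would have to contribute twice the activity of the extract itself, and it should attack the element-free RNA too. If that control decays similarly with both proteins, this explanation is very unlikely.

Report that GST-KSRP increased the decay rate of the GAP-43 element RNA threefold relative to GST in knockout cortical S100, shortening its half-life from 60 to 20 minutes. That is equivalent to a 67% reduction in half-life. Calculate the ratio within each experiment to obtain its uncertainty, and give the element-free half-lives alongside it to show whether the effect requires the element. The figure describes add-back at this protein dose in vitro, so word it that way.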